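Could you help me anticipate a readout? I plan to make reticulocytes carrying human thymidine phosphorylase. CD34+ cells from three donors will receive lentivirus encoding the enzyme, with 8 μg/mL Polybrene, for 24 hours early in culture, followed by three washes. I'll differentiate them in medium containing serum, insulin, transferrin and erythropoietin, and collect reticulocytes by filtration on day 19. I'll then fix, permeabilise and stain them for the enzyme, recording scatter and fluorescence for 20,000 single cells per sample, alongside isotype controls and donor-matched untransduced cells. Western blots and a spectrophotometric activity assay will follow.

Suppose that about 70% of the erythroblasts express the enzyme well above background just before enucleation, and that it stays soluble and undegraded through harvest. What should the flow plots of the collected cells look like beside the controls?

My first question is where the enzyme goes at enucleation. The nucleus leaves with only a thin rim of cytoplasm, so a soluble, mainly cytosolic protein should mostly stay in the reticulocyte, as haemoglobin does. Cells starting well above background would need to lose most of their enzyme to appear negative. With degradation excluded, I would expect only modest dimming.

Next I wonder whether transduction or overexpression could disturb maturation, leaving expressing cells larger, stiffer or less likely to pass the filter. To pull 70% down to 50%, they would have to be recovered at only about 43% of the rate of non-expressing cells. That is a substantial defect, and I see little reason for it. The Polybrene exposure is brief, early and washed out, and the enzyme acts on nucleosides, with no structural role in the membrane or skeleton. Scatter beside the donor-matched cells would reveal a gross size change, although it does not measure deformability.

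Could endogenous enzyme obscure the difference? Thymidine phosphorylase is abundant in platelets and monocytes but scarce in late erythroid cells, so filtered, scatter-gated reticulocytes should have far too little to hide the added signal.

I expect forward and side scatter to show a main reticulocyte cloud largely overlapping that of the untransduced cells. In fluorescence, the isotype controls should form one low peak, with stained untransduced cells at or slightly above it. The transduced samples should show roughly 70% positive cells, or about 14,000 of 20,000, with the other 6,000 near the controls. The positive population will probably be broad, because vector copy number and integration site vary, and may form either a separate peak or a pronounced rightward shoulder.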